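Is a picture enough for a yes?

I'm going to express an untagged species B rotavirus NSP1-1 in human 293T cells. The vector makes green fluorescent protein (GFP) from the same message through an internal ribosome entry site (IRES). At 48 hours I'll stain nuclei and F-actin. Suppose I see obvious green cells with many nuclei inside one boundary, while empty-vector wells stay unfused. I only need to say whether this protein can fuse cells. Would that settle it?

Best answer: Yes, that would settle it. A shared actin boundary around many nuclei identifies a syncytium, or fused cell, and your empty-vector wells would show that the vector and transfection do not produce them on their own.

The trouble with this type of construct comes when you see no fusion. Two NSP1-1 proteins from rotavirus species I fuse 293T cells weakly at 18 hours when expressed alone, but their IRES-GFP versions leave green cells with no detectable fusion at about 48 hours. It remains open whether the cassette or the later scoring is responsible. That is why a negative needs retesting beside the untagged gene alone at both times.

Your supposed result is a clear positive. Reduced expression or loss of small syncytia could hide fusion, but neither would create it. Several species B and G proteins do fuse 293T cells from IRES constructs, so your result would be unsurprising too. Since you only want a yes or no, keep your vector and report that the protein fuses 293T cells.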